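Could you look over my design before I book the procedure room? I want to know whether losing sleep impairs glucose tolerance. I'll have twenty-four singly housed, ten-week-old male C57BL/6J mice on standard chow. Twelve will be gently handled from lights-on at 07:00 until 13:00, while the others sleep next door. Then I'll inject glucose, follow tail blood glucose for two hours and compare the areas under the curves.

Book time for a pilot first, because an apparent glucose-tolerance effect can disappear when food is withheld. Labs get different results with this protocol. Handled mice can eat more than twice as much as controls, or eat little extra and finish around 5% below their usual weight.

Measure 07:00 to 13:00 intake, subtracting spillage, and weigh at 13:00. Do this four days before, one day before and on the handling day, comparing each mouse with its baseline average and with controls.

If intake climbs, remove food from both groups for all six hours and leave the water. Recheck weight, since equal intake doesn't rule out an energy deficit.

If the handled mice end up lighter, try running both fed and fasted sleeping groups, timing the fast to match the loss. Record their sleep, as hunger can wake them. The match is rough, since water and gut contents may explain much of the drop, and it isn't a proven way to isolate sleep loss.

Treat any glucose change that fasting reproduces as possibly metabolic. Pursue one that survives these controls as a candidate sleep effect, naming handling stress as an alternative.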